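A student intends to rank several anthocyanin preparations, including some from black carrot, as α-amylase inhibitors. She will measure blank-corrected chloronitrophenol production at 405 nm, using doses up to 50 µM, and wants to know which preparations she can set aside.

Does a rate at or above the control establish inactivity?

No. Black carrot preparations giving such rates can inhibit by calorimetry at 100 µM, their inhibition presumably obscured optically.

What should she check on the plate?

Outcomes vary by laboratory, so she should compare product calibration curves with and without each preparation.

What decides those cases?

Calorimetry does, whatever the curves show. She injects enzyme once (about 5 nM) into 1 mM substrate at 37 °C, comparing no pigment, 100 µM preparation and 100 µM cyanidin-3-glucoside. She retains preparations that lower initial power and prolong the reaction.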